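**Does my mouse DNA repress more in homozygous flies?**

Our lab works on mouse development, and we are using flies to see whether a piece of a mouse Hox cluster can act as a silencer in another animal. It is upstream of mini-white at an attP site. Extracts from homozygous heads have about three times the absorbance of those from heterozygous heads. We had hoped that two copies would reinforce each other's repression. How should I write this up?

**Best answer**

For now, give the absorbances and say that pairing-sensitive silencing is undetermined. Tripling sounds like a negative result, but at some sites mini-white rises much more than that with no insert at all. There isn't enough evidence to predict your site's behavior, so check it.

Get the identical reporter without mouse DNA into that same attP site. Assay both zygosities of both stocks together, keeping age and sex constant, with 30 to 50 heads per tube. Then work out:

score = (insert heterozygote / insert homozygote) / (no-insert heterozygote / no-insert homozygote).

If your control also triples, you get 1, meaning little or no extra silencing. If it goes up ninefold, you get 3, and your insert was silencing more in homozygotes all along. Include the error from all four readings, and show those readings with the control/insert ratio for each zygosity.

Try other sites, each with a control, before giving up on the fragment. A positive score tells you about a fly eye reporter, so its role in mice would remain open.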